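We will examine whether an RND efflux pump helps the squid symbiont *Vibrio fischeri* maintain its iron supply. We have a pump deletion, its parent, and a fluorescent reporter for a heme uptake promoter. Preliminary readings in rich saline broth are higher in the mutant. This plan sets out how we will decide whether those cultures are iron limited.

The primary analysis will compare at least three Fur-regulated operons across four strains: the parent, the pump mutant, and a *cpxR* deletion of each. We will calculate mutant-to-parent ratios of density-normalized fluorescence, with confidence intervals, within each *cpxR* background. A *cpxP* reporter will track envelope stress.

One promoter is insufficient because efflux loss in *V. cholerae* growing in LB elevates the heme receptor gene *hutA* through CpxR, leaving other Fur targets unchanged. Evidence for that pattern is narrow, so we will first establish which regulators control our promoters.

Each reporter must respond to chelation, including without CpxR, and equimolar iron must prevent the response. We will start near 130 µM dipyridyl for one hour and adjust for this species.

We will infer Fur derepression if several targets remain elevated without CpxR. A lone, CpxR-dependent increase will be reported as Cpx activation, with no evidence of iron limitation in this broth. Other patterns will remain unresolved.

Suppression by iron will not count toward the decision, since iron, like removal of siderophore synthesis, can also switch Cpx off.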